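Deleting an inhibitory receptor subunit in the adult mouse hypothalamus is meant to reveal what neurons do when released from restraint. Over weeks, however, they can die, probably from overexcitation. The obesity that follows may reflect missing neurons while being credited to overactive ones.

Botanists use the inhibitor yucasin to ask whether immature embryos must make auxin to produce new embryos. Applied straight after dissection, it can kill them all, and why is unknown. Both experiments can deliver a striking result simply because the tissue has died.

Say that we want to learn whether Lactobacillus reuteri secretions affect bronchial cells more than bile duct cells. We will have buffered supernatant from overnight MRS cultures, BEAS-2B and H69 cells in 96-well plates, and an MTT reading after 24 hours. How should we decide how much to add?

We cannot deliver the secretions without exposing the cells to something else, and any exposure, pushed far enough, replaces a specific response with plain injury. Broth can do to our cultures what the deletion does to the hypothalamus, albeit by another route. We would then blame the bacteria for the loss.

Which line suffers first has to be measured, and it is BEAS-2B. Roughly 3% MRS can halve its signal, compared with 33% for H69. So let uninoculated, pH-matched broth set the dose. Halve it stepwise from 4% to 0.0625% on each line, and find where both retain about 90% viability. Compare supernatant with matched broth only within that range, because the ratio becomes unreliable once broth dominates.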